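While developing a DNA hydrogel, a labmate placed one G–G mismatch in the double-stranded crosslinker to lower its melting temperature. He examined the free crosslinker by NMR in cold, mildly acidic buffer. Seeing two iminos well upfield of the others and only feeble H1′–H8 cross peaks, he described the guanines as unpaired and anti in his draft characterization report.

That description is premature. A Hoogsteen pair flipping between syn–anti and anti–syn also fits, because flipping broadens away the strong syn NOE, and both its carbonyl-bonded imino and its exposed imino resonate upfield. He should adopt this as his provisional picture, then remake the crosslinker with one mismatched guanine replaced by N1-methylguanosine to fix the orientation. In a carbon–proton spectrum, a C8 around 4 ppm downfield of anti values indicates syn. If the exposed imino disappears and the rest scarcely move, the original guanines were probably paired too.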